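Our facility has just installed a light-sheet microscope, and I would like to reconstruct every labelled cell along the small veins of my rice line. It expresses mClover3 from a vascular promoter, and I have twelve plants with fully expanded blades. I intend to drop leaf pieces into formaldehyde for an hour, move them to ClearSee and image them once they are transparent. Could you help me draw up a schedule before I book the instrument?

Change the fixation first. An hour on unscraped blades can leave mClover3 faint or undetectable after ClearSee, so your reconstruction could have gaps despite excellent transparency. A light sheet cannot recover fluorescence lost during preparation.

On harvest day, keep each blade wet and scrape its adaxial face two or three times with a sharp razor. Cut 5 mm pieces into freshly prepared 4% formaldehyde containing 0.1% Silwet L-77. Hold them under vacuum for three hours at room temperature, releasing and reapplying it five times at the outset and every 15 minutes afterwards. This protein needs both the scraping and the full three hours, although tdTomato would manage with 1.5 hours.

Give two one-minute PBS washes, then rock gently in ClearSee, renewing it every one to three days. Allow up to four weeks for older blades.

These timings rest on limited, qualitative evidence, so book a pilot session too. View live scraped, newly fixed and cleared pieces of one positive leaf at equal settings and depth, alongside wild type. If shallow cells fade, revisit the preparation before harvesting the rest.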